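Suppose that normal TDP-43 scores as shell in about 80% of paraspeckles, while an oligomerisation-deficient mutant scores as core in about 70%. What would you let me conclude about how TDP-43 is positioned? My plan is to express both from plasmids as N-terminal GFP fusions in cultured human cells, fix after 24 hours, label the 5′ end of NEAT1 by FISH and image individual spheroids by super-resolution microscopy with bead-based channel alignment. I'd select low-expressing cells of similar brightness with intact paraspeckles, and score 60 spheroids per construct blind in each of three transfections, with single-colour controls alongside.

If this result were wrong despite clean controls, the likeliest hidden step would be making the fusion proteins, because beads and single-colour samples check only the optics. GFP or excess protein could alter packing. However, GFP is roughly 4 nm across, whereas core and shell positions differ by roughly 100 nm or more. Both constructs carry the same tag at similar brightness, and the normal fusion occupies the shell, where endogenous TDP-43 is expected. An artefact would have to redirect most mutant signal while sparing the normal protein, which is possible but unlikely.

A second possibility is that the reference itself moves, since excess TDP-43 can disrupt paraspeckles. The 5′ end of NEAT1 normally marks the shell, though, and choosing low expressers with intact spheroids largely addresses this. A collapsed shell would also hardly produce a resolvable ring around central GFP.

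The supported conclusion is that normal TDP-43 lies mainly in the shell, while the mutant lies mainly in the core, indicating that oligomerisation promotes shell positioning. This applies to tagged proteins in intact paraspeckles with endogenous TDP-43 present. It shows that the mutant can still enter paraspeckles, but leaves open how oligomerisation favours the shell.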